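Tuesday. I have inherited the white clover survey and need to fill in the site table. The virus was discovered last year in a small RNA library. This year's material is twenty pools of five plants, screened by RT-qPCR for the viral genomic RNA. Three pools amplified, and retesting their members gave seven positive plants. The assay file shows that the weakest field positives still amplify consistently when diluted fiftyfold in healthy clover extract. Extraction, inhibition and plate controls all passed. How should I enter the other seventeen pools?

I should score them as negative and report 7 of 100 plants, with the usual binomial interval. I would hesitate if the negatives came from small RNA libraries. Those reads depend on the host's silencing activity, so a heavily infected pool can look empty while another gives an enormous signal. Here, though, sequencing only supplied the discovery. The screen measured viral genomic RNA directly, and a fivefold dilution is well within what the assay handles for weak positives. I will note the pooling in the methods and complete the table without further testing.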